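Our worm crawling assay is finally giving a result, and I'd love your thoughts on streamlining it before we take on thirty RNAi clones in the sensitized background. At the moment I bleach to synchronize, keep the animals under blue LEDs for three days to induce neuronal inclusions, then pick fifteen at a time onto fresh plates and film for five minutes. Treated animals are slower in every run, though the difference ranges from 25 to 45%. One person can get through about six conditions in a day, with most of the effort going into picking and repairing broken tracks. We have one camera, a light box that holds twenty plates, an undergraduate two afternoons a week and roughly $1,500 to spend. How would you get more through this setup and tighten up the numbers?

I'd replace picking with washing and film for less time, which tackles both bottlenecks.

- Wash worms off in M9 with 0.01% Triton X-100, settle and rinse twice, then spot 20 to 30 per unseeded plate. Wick dry and stagger plates so each gets ten minutes of recovery.
- Film for 60 seconds and measure speed from track fragments in Tierpsy or wrMTrck. Discard collisions instead of repairing them, and filter out progeny by size.
- Spend roughly $400 on a diffuse red backlight and rigid mount, $500 on a light meter, fans and temperature logger, and the rest on plates.
- Standardize age, plate dryness and time since illumination, and rotate box positions.
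- Start filming at lights-off and finish within six hours, since TDP-43::Cry2olig inclusions can persist that long yet dissolve overnight in darkness. This may not hold for your strain, so count inclusions in separate cohorts at 0, 6, 12 and 24 hours before allowing longer waits.

Run five clones per batch on three plates each, plus three lit empty-vector plates and two positive-control plates. That fills the box, with foil-wrapped controls alongside at matched temperature. Six batches cover thirty clones in three to six weeks, with the undergraduate preparing plates and filming blind.

Treat plates as replicates and normalize to same-day controls, since a 25 to 45% spread is unsurprising for behavior. Retest hits in three independent runs, lit and dark, to catch general locomotion effects.

First, compare washing against picking once in the sensitized strain on RNAi bacteria. If washing adds noise, keep picking and retain the shorter movies.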